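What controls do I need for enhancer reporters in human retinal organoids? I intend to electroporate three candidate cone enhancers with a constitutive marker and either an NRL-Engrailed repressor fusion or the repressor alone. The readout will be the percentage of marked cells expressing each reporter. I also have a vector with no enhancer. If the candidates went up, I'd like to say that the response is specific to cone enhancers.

You also need two or three enhancers from different unrelated cell types, each tested under both effectors. In chick retina, Onecut1-Engrailed lifts several reporters about 2- to 4-fold, an unrelated one included, while the enhancerless vector stays silent. That isn't established for your fusion or for organoids, but covering it is cheap. Use your candidates' backbone and references with countable signal. For each reporter, divide the mean percentage with fusion by the mean with repressor alone. If the references all stay flat, use your planned comparison. If they climb as much as your candidates, drop the cone-specific claim.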